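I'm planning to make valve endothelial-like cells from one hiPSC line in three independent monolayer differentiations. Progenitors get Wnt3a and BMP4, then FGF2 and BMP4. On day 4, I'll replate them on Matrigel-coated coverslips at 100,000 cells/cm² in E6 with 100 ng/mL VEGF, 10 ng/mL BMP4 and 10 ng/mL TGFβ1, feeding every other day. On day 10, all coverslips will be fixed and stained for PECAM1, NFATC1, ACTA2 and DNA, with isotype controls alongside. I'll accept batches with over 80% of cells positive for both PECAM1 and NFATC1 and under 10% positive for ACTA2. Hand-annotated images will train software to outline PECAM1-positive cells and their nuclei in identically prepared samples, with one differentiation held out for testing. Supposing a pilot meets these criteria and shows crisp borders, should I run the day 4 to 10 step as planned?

The ingredient I would look at hardest is TGFβ1, because together with BMP4 it can push endothelial cells toward a mesenchymal state. Over six days, that could weaken junctional PECAM1 and raise ACTA2, leaving you with few clear outlines to annotate. Your supposed pilot tests exactly this, though, at the same doses and on the day you will fix. With over 80% of cells positive for both PECAM1 and NFATC1, under 10% positive for ACTA2, and crisp borders, any transition is too limited to spoil the images. What the cells might become after day 10 cannot affect fixed coverslips.

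Your seeding density is fairly high, and crowding can make neighbors hard to separate. Yet PECAM1 concentrates where endothelial cells touch, so confluence helps you, and serious piling up would have blurred the pilot's borders. Background staining on Matrigel is also a small worry, since your isotype controls should reveal general antibody sticking, which would hardly trace neat junctions anyway.

Are these really valve cells? PECAM1 and NFATC1 alone cannot establish that, because NFATC1 also occurs in other endothelium. This would matter if you were drawing conclusions about valve biology. Your software only has to outline PECAM1-positive cells and their nuclei in identically prepared samples, and it can learn that whatever their precise identity. The minority of negative cells is even useful, as it provides examples of what to leave out.

That leaves variation between batches. One pilot cannot promise that all three differentiations will pass, but your acceptance criteria will catch one that goes badly wrong. Holding out a whole differentiation also keeps the software from earning a good score by learning quirks shared between sister coverslips. A single test batch from one line gives only a rough measure of performance, but it matches the narrow use you intend.

Given such a pilot, I am fairly confident you will get usable images, and changing the medium or density would mean giving up conditions you had just shown to work. Run days 4 to 10 as planned.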